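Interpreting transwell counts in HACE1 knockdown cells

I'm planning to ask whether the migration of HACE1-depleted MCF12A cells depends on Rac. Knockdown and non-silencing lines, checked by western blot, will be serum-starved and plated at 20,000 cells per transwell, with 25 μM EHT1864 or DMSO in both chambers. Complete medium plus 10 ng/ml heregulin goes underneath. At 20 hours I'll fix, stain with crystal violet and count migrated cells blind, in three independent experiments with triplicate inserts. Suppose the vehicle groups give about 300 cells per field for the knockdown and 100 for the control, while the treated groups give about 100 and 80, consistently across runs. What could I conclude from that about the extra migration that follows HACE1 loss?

The main thing to ask is what EHT1864 does over 20 hours besides inhibiting Rac-driven movement. It could reduce survival or attachment, leaving fewer cells to cross and stain. However, the controls lose only 20% while the knockdown loses about 67%. General toxicity, or cells washing off during fixation and staining, should affect both similarly. To explain your result, the drug would have to remove more than half of the knockdown cells that it would otherwise spare. That seems unlikely, and a parallel plate of treated cells would reveal it.

Complete medium and heregulin are also mitogens, so some counted cells could be daughters of migrants. But starved cells will manage roughly one division at most in 20 hours, and even a doubling confined to the knockdown could not produce a threefold gap. DMSO is matched, drug in both chambers avoids an inhibitor gradient, and counting cells avoids confusing greater spreading or crystal violet uptake with greater numbers.

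You could therefore conclude that most of the extra migration following HACE1 loss requires Rac activity under these conditions. The excess falls from 200 to 20 cells per field, about 90%, and the ratio falls from 3 to 1.25, so the reading holds on either scale. Control migration is largely insensitive to this dose. The result fits HACE1's role in targeting active Rac1 for degradation, although EHT1864 inhibits several Rac isoforms, so naming Rac1 specifically would take a Rac1 knockdown.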